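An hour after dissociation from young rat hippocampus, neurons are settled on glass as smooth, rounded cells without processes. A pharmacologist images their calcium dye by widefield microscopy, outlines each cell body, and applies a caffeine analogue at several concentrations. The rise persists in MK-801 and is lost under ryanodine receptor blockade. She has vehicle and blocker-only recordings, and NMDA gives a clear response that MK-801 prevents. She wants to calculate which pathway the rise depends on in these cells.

Fluorescence reports free calcium within an outline, so the first question is how much of the cell that outline covers. In neurons with developed branches, a somatic outline favours store release and can miss NMDA receptor entry, which probably occurs in dendrites. These freshly isolated cells have no processes. The soma is the entire cell, and the standard somatic comparison is appropriate.

1. Recorded light is the sum of cellular fluorescence and background. Subtract the intensity of a nearby empty area from every frame to obtain F.

2. F also scales with dye loading and cell thickness. Average the frames before addition to obtain F₀, and calculate r = (F − F₀)/F₀, which largely cancels that scale.

3. The response can change over time. Take r at the same early and late points in all treatments, around one and five minutes, and average the cells within each independent preparation.

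4. Adding liquid can itself move the signal. The response attributable to the analogue is therefore A = r(analogue) − r(vehicle).

5. A blocker may also move the signal. The response that survives it is B = r(analogue with blocker) − r(blocker alone).

6. The surviving fraction is B/A, so the blocked fraction is 1 − B/A. Calculate this for each blocker at every concentration where A clearly exceeds noise, and estimate uncertainty across preparations.

7. A value near zero is informative only if the pathway could have been seen and inhibited. Her NMDA control establishes both within these same outlines.

Values near one for store blockade and near zero for MK-801 thus support the straightforward reading. She can report that the rise in these isolated cells depends on ryanodine-sensitive stores and has no detectable NMDA receptor component. Her existing recordings are sufficient for that conclusion.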